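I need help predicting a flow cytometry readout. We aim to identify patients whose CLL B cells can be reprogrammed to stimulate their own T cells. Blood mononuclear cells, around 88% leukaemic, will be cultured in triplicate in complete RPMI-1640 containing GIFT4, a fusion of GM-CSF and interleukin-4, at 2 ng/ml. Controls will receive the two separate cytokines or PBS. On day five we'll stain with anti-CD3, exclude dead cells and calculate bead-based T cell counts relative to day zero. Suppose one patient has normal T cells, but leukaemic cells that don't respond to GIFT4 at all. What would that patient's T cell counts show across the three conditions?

I start with what this assay relies on: GIFT4 turns B cells into stimulators, and those cells then drive T cell division. Reading T cell numbers as a report on the leukaemic cells assumes that nothing else in the well supplies a comparable stimulus. There is no anti-CD3 during culture, added IL-2 or foreign stimulator cell, so resting T cells have little other reason to divide.

Does unsorted CLL blood meet that assumption? In healthy mononuclear cells, normal B cells could respond to GIFT4, and plentiful monocytes could become dendritic-like cells with GM-CSF and IL-4. Here, everything non-leukaemic fits into about 12%, much of it T cells. Normal B cells are usually very scarce in CLL, and monocytes probably make up only a few percent at most. They would have to drive substantial division within five days, without added antigen, to mimic a responder. I think that is unlikely, and any monocyte contribution should also appear with the separate cytokines.

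I also wonder about IL-4 acting directly on T cells. It supports their survival, so either cytokine condition could retain somewhat more cells than PBS. But it is a poor mitogen for resting T cells, so this should reduce losses without producing real expansion. Bead counting helps here, because death of leukaemic cells would raise the T cell percentage but cannot raise their absolute number.

I would expect this patient's T cell counts to stay near or somewhat below day zero in all three conditions, at roughly 0.6 to 1 times the starting number. PBS may be slightly lowest, while GIFT4 should look much like GM-CSF plus IL-4. The patient would correctly score as a non-responder, although the counts alone wouldn't show whether the failure lay in the leukaemic cells or the T cells.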